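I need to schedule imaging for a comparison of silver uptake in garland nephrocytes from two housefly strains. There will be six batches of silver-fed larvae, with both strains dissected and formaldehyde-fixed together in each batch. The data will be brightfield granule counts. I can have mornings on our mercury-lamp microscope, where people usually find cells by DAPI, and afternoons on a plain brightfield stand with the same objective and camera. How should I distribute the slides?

Batch variation would be most people's first concern, but each batch contains both strains, so it will not be confounded with strain.

The two kinds of booking are less interchangeable than their optics suggest, because they give specimens different amounts of short-wavelength light. When the thing being counted changes colour under that light, the route a slide takes helps to decide how much of it can be seen.

In fixed Drosophila garland cells, yellowish silver inclusions become permanently brown under UV, probably as metallic silver forms. I can only suspect the same of houseflies. If it holds, afternoon slides would be undercounted, and morning counts would vary with how long I searched. Splitting strains between stands could invent a difference, and even a balanced split could obscure a real one.

So the first morning goes to a pilot. I will photograph a spare silver-fed cluster unexposed, then after 5, 10, 20 and 40 seconds in total through the DAPI cube, and treat a silver-free cluster likewise. If granules darken only in the fed one, I will take the shortest time that completes the change. Roughly 10 seconds serves in Drosophila with a 100 W lamp.

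In that case, every slide needs a morning slot, with both strains in each session and time for the lamp to warm up. I will find cells in brightfield, give every cluster the same timed UV exposure with the same lamp settings, whether or not I see anything in it, and only then take the photograph for counting.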